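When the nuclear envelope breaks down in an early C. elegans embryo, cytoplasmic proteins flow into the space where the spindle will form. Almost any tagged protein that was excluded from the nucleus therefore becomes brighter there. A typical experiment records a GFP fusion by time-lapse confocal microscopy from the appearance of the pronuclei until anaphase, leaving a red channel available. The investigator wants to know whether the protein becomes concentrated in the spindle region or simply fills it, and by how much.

Compare the protein with an injected tracer that enters passively, and choose that tracer by chemistry before size. Size-matched dextran is the familiar choice from permeability assays, but dextran itself accumulates in the spindle region after envelope breakdown. Different sizes accumulate with similar timing, so another size is unlikely to help. Polyethylene glycol (PEG) does not accumulate.

This choice can decide the result. Dividing by a tracer enriched f-fold makes the answer f-fold too low. If protein and tracer were both enriched 1.5-fold, the protein would appear entirely passive.

1. Choose nonreactive PEG carrying a red dye, large enough to stay outside intact pronuclei. PEG is bulky for its mass, so try 20–40 kDa for a 70 kDa protein.
2. Inject the gonad and wait at least three hours.
3. Image the tracer alone. Its spindle-to-cytoplasm ratio should start low and settle near one. If it clearly exceeds one, change the dye or polymer.
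4. Compare this plateau with free GFP in separate embryos. GFP enters intact nuclei, so it checks only the final level.
5. Record protein and PEG together, and align the movies by tracer entry.
6. Measure mean spindle intensity, S(t), with centrosomes masked. For each channel, calculate N(t) = S(t)/B, where B is mean embryo intensity before pronuclear growth. Without early frames, use concurrent cytoplasmic intensity for both channels.
7. Plot both curves. Once PEG plateaus, calculate E(t) = N_protein(t)/N_PEG(t). Values above one indicate enrichment beyond passive entry.
8. Report N alongside E, and recheck the tracer if they differ greatly.

Exceeding PEG does not prove specific binding, since even dextran does so. Evidence for the difference between the polymers is limited, and its mechanism is unknown. The suggested size and the division are reasoned rather than validated, so repeat steps 3 and 4 for each new dye or organism.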